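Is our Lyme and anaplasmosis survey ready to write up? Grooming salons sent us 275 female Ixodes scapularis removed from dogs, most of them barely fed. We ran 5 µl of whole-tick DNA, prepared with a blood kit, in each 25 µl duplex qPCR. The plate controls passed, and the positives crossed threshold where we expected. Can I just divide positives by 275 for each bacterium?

Not yet. Even barely fed ticks off dogs can carry inhibitors through that kit, wiping out a target in some extracts while leaving other reactions normal. Plate controls cannot reveal that. Experience varies between labs, so check yours. Take 40–50 negatives across feeding stages, spike in both targets, and compare 2, 5 and 10 µl against spike alone. Count complete dropouts for each bacterium and require zero, which will probably mean about 2 µl per 25 µl, or less. If 5 µl fails, repeat every negative call at the passing volume, then divide.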